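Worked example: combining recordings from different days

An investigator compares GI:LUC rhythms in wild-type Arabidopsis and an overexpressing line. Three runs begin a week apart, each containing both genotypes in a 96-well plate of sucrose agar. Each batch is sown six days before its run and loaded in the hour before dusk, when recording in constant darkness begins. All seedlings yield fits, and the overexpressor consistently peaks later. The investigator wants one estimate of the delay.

The phase of a seedling recorded in darkness can depend on how long it has already spent in its well. Over the first few extra light/dark cycles, peaks can slip by about an hour per cycle, and rhythms may damp until some cannot be fitted. Runs started on different days therefore deserve attention when their plates were loaded together and then left in the growth cabinet.

Here, each plate was loaded within an hour of recording. No seedling had an extra cycle in the wells, so waiting cannot explain the delay, and the ordinary analysis is appropriate.

Fit the same window of at least three cycles in every trace by FFT nonlinear least squares, and read phase from the second circadian peak. Estimate the genotype difference with run as a blocking factor, and give its confidence interval. Report period as well, since a slower clock also produces later peaks. Because every seedling was fitted, the simple mean of relative amplitude error represents the whole sample. The delay can be reported as a difference between the lines.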